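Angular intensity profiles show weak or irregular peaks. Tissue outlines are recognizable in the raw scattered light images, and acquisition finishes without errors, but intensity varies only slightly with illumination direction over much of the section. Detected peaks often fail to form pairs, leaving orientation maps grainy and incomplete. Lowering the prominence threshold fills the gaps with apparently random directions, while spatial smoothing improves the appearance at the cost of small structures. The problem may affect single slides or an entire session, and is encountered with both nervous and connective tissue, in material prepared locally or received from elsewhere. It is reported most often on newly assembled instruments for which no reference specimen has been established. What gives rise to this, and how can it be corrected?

The likeliest cause is too little directional scattering relative to background, often because the mounting medium closely matches the tissue's refractive index. On a new instrument, stray light and poor illumination geometry are close contenders.

To separate them, scan an unmounted longitudinal section of tendon or nerve. It should give two clear peaks about 180° apart, perpendicular to the fibers, which follow the tissue when you rotate the slide. If it passes, look at the specimens. If it fails, start with items 2 to 4.

1. The preparation may scatter weakly. Compare adjacent sections in resin, in water and dry, since a larger index mismatch strengthens scattering. With paraffin material, also scan one before dewaxing, at a shorter exposure, since wax probably adds index contrast. This matters mainly for gray matter, which can fade into noise after dewaxing and recovers only partly with staining. Try 10 to 20 µm sections if yours are thinner.

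2. Background light may swamp the modulation. Blank glass should look nearly black. Clean the slide, exclude room light, cover reflective surfaces, and keep direct illumination out of the lens.

3. The geometry may blur or bias the peaks. Start with a well collimated beam about 45° from the optical axis, centered on the field at every angle, and reduce the lens aperture. Correct each direction with its own diffuser image, particularly if the same lopsided profile appears everywhere.

4. The signal may be buried in camera noise, in which case consecutive scans will disagree. Disable automatic adjustments, save raw data, lengthen exposure to just below saturation, subtract dark frames, and average 8 to 16 frames at each of at least 24 angles.

5. The fibers may be steeply inclined or disordered. Suspect this when gaps are repeatable and follow anatomy, once weak gray matter scattering is excluded. Another cutting plane helps with inclination, but disordered tissue may have no dominant direction.

Keep the prominence threshold high enough to reject blank areas. If the signal remains marginal, bin the raw images 2 × 2 or fit the second Fourier harmonic, which is more robust but cannot resolve crossings, and mask unreliable pixels. Keep your successful test section as the reference for every session.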